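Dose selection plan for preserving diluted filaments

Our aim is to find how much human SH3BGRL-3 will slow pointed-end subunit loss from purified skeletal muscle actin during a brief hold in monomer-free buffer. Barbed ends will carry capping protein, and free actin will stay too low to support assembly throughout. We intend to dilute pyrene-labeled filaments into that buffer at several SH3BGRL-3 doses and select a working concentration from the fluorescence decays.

The decay analysis will proceed as proposed. Such data mislead when used to judge growth inhibition, which SH3BGRL-3 achieves on this actin at about two orders of magnitude less protein. Here the filaments will only shrink, so depolymerization measures exactly the protection we want.

We will fit each trace to an exponential, divide its rate by the rate without SH3BGRL-3, and plot the result against dose. We will report the half-maximal concentration as a depolymerization midpoint and adopt the lowest dose that gives enough protection for the hold.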